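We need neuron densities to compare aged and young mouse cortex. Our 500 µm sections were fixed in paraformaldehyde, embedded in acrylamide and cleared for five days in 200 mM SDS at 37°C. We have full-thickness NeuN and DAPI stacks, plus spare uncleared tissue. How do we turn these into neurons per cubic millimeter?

Dividing NeuN counts by stack volume could underestimate density and turn a staining difference into an age effect.

A neuron is counted only if antibody reaches it and finds enough intact epitope. Thus, observed density at depth z equals true density times detection probability at z. SDS raises that probability by removing lipid, then lowers it, probably by damaging epitopes. Under your conditions, labeling is best after one to two days and already shallower by three. Transparency and normal DAPI cannot reveal this loss.

You therefore need to measure labeling against depth.

1. Clear spare sections from three animals per age for one, two or three days.
2. Stain for 18–24 hours and image identically.
3. Segment each plane and calculate S(z) = mean intensity inside the mask − mean outside.
4. Choose the duration where S falls to half its maximum deepest, provided brightness holds. Epitope loss can mimic penetration by consuming less antibody.

Then stain fresh sections for about three days, confirm central labeling and count. Findings differ between laboratories, so let your own profiles settle the timing.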